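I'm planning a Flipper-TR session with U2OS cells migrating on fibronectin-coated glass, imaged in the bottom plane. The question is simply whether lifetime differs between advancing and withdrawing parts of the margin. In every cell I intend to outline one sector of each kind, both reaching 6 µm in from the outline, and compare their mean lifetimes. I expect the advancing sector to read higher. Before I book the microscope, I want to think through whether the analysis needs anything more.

What gives me pause is the high-lifetime rim, 1–2 µm wide, that cells show on glass. In U2OS it turns up at retracting edges as well as protruding ones, and in micropatterned HeLa it outlasts actin arrest. It misleads when someone compares the edge with the centre and credits the excess to protrusion, because only one of the two regions contains the rim.

But I'm comparing edge with edge, to the same 6 µm depth, within the same cell. Both sectors include the rim, and a contribution common to both won't create a difference between them. That holds whether the rim comes from upward-curving membrane in the slice, as is probable, or from a local change in packing or tension. The plain paired comparison answers my question.

So the procedure is the ordinary one.

1. I'll stain the cells and keep the focal plane and acquisition settings consistent, taking a frame every 10 min so that light damage doesn't stall actin.
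2. I'll overlay consecutive outlines and select margin moving faster than 0.2 µm/min, outward for protruding and inward for retracting. I'll choose by movement before looking at the lifetime map.
3. I'll draw both sectors to the full 6 µm, and skip any cell in which they don't fit without overlapping.
4. I'll pool the photons in each sector and fit the two decays with the same model.
5. I'll calculate protruding minus retracting lifetime for each cell, averaging repeated frames so that each cell contributes one value.
6. I'll summarize those differences by independent experiment and give the mean with a confidence interval.

The result will be a lifetime difference between two kinds of edge, which is exactly what I asked for. It needs no subtraction of a reference map and no trimming of the outer pixels. I'll book the session and analyse the raw sectors as planned.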